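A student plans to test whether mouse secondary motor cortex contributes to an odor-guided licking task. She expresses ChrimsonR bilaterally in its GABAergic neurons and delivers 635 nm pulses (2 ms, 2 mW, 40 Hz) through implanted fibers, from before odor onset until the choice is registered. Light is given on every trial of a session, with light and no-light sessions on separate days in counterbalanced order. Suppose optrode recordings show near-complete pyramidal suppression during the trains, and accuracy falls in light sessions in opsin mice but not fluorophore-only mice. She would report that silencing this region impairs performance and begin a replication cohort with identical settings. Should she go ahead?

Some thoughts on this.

Does driving interneurons actually silence the region with these settings? ChrimsonR can generally follow 40 Hz, but brief pulses might let pyramidal cells escape between them. Her recordings answer that directly, since suppression is near complete during the trains.

Could the light itself hurt performance? Mice can see red light delivered inside the head, and light can warm tissue. But the duty cycle is 8%, so average power is only 0.16 mW. Heating should be negligible. The fluorophore-only mice also get the same light and show no deficit, which argues against distraction.

Does lighting every trial cause trouble? Interleaved trials are more usual, and whole sessions give mice more chance to compensate. But compensation would tend to shrink a deficit, and she sees one. Counterbalancing handles order and training effects. A session-wide change in strategy could contribute, but that would still be a consequence of the manipulation.

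What about rebound firing when the light stops? It comes after the choice is registered, so it cannot alter that choice. It could affect later trials, but nothing here points to that, and suppression throughout the decision is the simpler explanation.

Could the effect spread too far? Red light travels well through tissue, but it only drives cells that carry the opsin. Cortical interneurons mostly project locally, and the power is modest. Some influence on connected areas comes with any acute silencing.

Does her claim outrun the evidence? I don't think so. She says that silencing impairs performance. She does not claim to have separated odor perception, decision and lick execution.

Yes, she should go ahead. I am fairly confident the result supports her statement, and she can begin the replication cohort with identical settings.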